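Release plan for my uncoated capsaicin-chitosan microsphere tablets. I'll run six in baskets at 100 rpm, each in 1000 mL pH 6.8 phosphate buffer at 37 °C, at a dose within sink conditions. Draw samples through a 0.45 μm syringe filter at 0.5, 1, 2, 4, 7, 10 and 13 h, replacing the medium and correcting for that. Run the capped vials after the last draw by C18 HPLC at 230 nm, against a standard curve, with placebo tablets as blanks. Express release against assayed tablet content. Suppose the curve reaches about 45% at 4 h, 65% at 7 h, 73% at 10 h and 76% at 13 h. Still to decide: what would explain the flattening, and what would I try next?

I'll look at the rates first. The last three intervals add 20, 8 and 3 percentage points, or about 6.7, 2.7 and 1 point per hour. Each gain is roughly 40% of the previous one, which projects to a plateau near 78%. About a fifth of the dose is therefore either releasing much more slowly or going missing.

Could it disappear while the vials wait? The earliest samples wait over twelve hours and the last wait least, so storage loss would mainly depress early points, which is the wrong pattern for this flattening. Degradation in the vessel would need to run at roughly 2 to 3% per hour to hide that much drug. That is implausibly fast for capsaicin at pH 6.8 and 37 °C, and evaporation from capped vials is negligible.

Filter adsorption could lower the readings, but a constant fractional loss would rescale the curve without creating the bend, and it would have to exceed 20% to explain the plateau. That seems less likely than retention in the tablet, and is easily checked with a filtered standard. Sink conditions exclude bulk saturation, while the withdrawal correction and content assay cover the bookkeeping.

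I read the flattening as real, with accessible capsaicin running out and the remainder held in a chitosan matrix that is poorly soluble at pH 6.8. Next I would recover the basket residue and any fallen particles at 13 hours, disrupt them in dilute acid, extract with methanol and assay. I expect roughly 24% of the dose. A shortfall would send me back to filter and surface losses. I would also extend a run to 24 hours, expecting only a few more points. If the residue closes the balance and fuller release is wanted, I would try less chitosan or crosslinking, or lower compression and more disintegrant if the tablet remains intact.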